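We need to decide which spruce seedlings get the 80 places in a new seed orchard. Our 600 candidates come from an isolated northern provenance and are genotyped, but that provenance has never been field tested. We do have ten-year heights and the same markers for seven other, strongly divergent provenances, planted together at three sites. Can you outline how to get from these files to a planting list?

The usual first move is to put provenance or leading marker principal components (PCs) into a genomic BLUP as fixed effects, then validate on random folds. That could fill your orchard with the wrong trees. In an untested provenance, the factor generally erodes ranking accuracy, while PCs now and then wreck it, probably because unshrunk slopes get extended along axes that barely vary in training. Random folds keep all provenances represented and so miss the damage.

Start by correcting heights for site and block, leaving provenance differences intact. Compute the relationship matrix G for measured trees and candidates together. Fit height = μ + u + e, where Var(u) = Gσ² and μ is the only fixed effect, and shortlist the 80 largest predicted u values.

Experience elsewhere varies, so verify this before planting. Exclude one provenance at a time and compare models on accuracy within it, noting both average and worst losses. Change models only for dependable gains.

Finally, subtract the leading PCs' contribution from G. If few links remain between northern and measured trees, treat the shortlist as tentative.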